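**Handout: scores with two inputs**

When the amount of material behind a score affects its value, groups supplying different amounts will appear to differ in the property being scored.

LysoTracker Deep Red is known as a stress dye, so drug-treated tumour spheroids might be expected to glow more. Their total fluorescence actually falls with dose. The dye labels living outer layers, and untreated spheroids score higher because they have more viable tissue.

An estimate of how strongly activity spreads between neurons has a similar weakness. With slow calcium imaging, it drops when few cells are followed. A well-sampled animal can therefore outscore a sparsely sampled one whose brain behaves identically.

In each case, an amount can be misread as a biological state.

**Exercise**

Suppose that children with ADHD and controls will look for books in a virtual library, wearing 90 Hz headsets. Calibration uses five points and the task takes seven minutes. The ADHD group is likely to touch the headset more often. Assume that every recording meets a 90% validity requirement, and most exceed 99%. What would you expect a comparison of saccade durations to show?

**Solution**

Valid samples take the place of viable tissue or recorded neurons, and controls will probably supply more. The analogy alone gives no direction, since duration is an average and need not fall with missing data. For that, we must know that a saccade covers only about five samples, so gaps probably chop it short. A tiny loss can matter if it clusters around saccades. Expect the ADHD durations to risk reading low, creating or enlarging an apparent deficit by an unknown amount.

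Unequal loss must therefore be examined even among these good recordings. Find each child's percent invalid samples and verify that the groups' ranges overlap. Fit `duration ~ group + age + sex`, then refit with `percent_invalid` as a continuous slope. That ADHD prompts the touching is no reason to leave it out, because a nudged tracker produces measurement error. Present both group estimates and the slope with confidence intervals. If the difference does not hold, report that diagnosis and tracking quality cannot be separated as explanations.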